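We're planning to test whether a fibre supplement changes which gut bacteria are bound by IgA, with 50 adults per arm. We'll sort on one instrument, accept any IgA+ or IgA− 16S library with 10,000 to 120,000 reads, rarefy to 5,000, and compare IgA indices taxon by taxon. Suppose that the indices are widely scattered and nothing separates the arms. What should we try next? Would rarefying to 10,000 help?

Your acceptance rule lets the two measurements behind a single score start out very unequal. When a procedural quantity helps to determine a score, its variation gets mistaken for variation in the subjects, and matching a nominal setting needn't remove it. Brain imagers meet this with smoothing filters of the same stated width that average different numbers of points. One can score better simply for having smoothed less.

Your matched setting is 5,000 reads, behind which one fraction may have had twelve times its partner's depth. Possibly denoising loses rare variants from the shallower library, pushing their indices toward the deeper side, although this is unproven. Scatter from that source, or a tilt opposing the supplement's effect, could make you dismiss a real response.

Raw depth imbalance can influence the index after equal rarefaction, so I wouldn't rely on a higher cutoff. Keep log2(IgA+ reads / IgA− reads) from the unrarefied counts and plot it by arm and batch. Use PERMANOVA to test whether it explains the index profiles. Then refit each taxon as index ~ arm + imbalance + batch + age + sex, with false discovery control. Adjustment may or may not uncover an effect, so report both fits and bootstrap any new hits.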